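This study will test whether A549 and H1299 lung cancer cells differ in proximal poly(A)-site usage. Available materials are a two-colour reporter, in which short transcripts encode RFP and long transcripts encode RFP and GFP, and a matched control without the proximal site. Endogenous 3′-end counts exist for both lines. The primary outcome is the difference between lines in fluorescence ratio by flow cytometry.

The primary analysis will use only piggyBac-integrated constructs, measured after about two weeks of selection and loss of free plasmid. Transient measurements are excluded because they can understate differences between lines despite passing site-strength and inhibitor checks. Each line will contribute three independent polyclonal pools per construct, with pools serving as replicates. We will compare median log2(RFP/GFP) in RFP-positive cells after subtracting each line's control value. Larger values indicate greater proximal usage. Because the benefit of integration has not been widely tested, we will report whether the endogenous counts agree in direction.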